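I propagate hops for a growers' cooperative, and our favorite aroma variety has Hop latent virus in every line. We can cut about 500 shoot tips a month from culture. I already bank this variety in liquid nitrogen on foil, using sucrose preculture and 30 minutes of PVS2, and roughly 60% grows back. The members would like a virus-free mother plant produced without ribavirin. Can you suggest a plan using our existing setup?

First find the long PVS2 exposure at which only 3–5% of your frozen tips still become shoots. Keep your preculture and thawing unchanged, and run small batches for 120, 135 and 150 minutes at 22°C. The drop can be abrupt, so adjust in steps no larger than 15 minutes. A green tip or a lump of callus does not count as a shoot.

This will feel wasteful, but your virus is a relative of Potato virus S, and your banking conditions probably shelter the cells that carry it. Doubling or tripling the time is unlikely to help while regrowth remains substantial. Going shorter tends just to give fewer infected plants. Keep the liquid nitrogen step, as prolonged soaking is insufficient by itself.

For the production batch, use ln(0.05)/ln(1−y) tips for a 95% chance of success, where y is the regrowth fraction times the clean fraction. If you assume 3% regrowth with a third clean, that means about 300, and I would cut all 500.

I am extrapolating from very limited potato evidence. Release a plant only after negative RT-qPCR results at three months and again after three months in your greenhouse.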